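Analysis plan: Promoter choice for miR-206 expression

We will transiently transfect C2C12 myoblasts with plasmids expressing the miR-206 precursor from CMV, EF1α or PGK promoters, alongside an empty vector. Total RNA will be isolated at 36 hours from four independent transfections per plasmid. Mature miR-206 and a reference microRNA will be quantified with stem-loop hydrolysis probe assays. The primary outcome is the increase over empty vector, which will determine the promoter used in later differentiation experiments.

Promoters will be ranked using DNase-treated RNA only, because co-purified plasmid encoding the precursor can be read as miR-206. Clean no-RT reactions will not count as evidence against this, since most DNA-derived signal requires reverse transcription. Each preparation will also supply a mock-treated aliquot, and both aliquots will be reverse transcribed at 10 ng. We will report inflation for each construct as 2^(ΔCt treated − ΔCt mock), where ΔCt is target Ct minus reference Ct. RNA-free plasmid, processed with and without DNase, will establish whether this assay is susceptible and whether digestion succeeds.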